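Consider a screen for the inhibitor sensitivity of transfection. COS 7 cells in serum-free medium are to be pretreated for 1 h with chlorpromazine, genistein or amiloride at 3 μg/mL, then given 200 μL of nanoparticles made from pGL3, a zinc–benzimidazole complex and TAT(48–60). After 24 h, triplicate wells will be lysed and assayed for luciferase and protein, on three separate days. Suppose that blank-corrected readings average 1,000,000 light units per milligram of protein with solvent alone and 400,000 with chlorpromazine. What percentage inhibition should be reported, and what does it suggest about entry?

We have 400,000 against 1,000,000, so 40% of the signal remains. Before assigning that loss to entry, let's ask what else the ingredients do.

Chlorpromazine is a membrane-active amphiphile that can kill cells, particularly without serum to bind it. But 3 μg/mL is only about 8–9 μM, below the roughly 15–30 μM commonly used to block clathrin uptake. We also divide by protein, which largely corrects for lost cells. Toxicity would have to cut expression per milligram in the remaining cells by more than half to explain everything. That is unlikely at this dose, although a full 24 h exposure could contribute a little, and protein yields will flag substantial cell loss.

Could it disturb the particles or the readout? A singly charged drug at micromolar levels should compete poorly with polycationic TAT and the zinc complex for DNA, and little should carry over into the luciferase reaction. It does accumulate in endosomes, so altered trafficking could contribute, since we measure expression downstream of uptake. The solvent, serum-free medium, plastic and lysis buffer are shared with our control, so their effects should largely cancel.

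We should report 60% inhibition of transfection relative to solvent, suggesting that clathrin-mediated endocytosis contributes substantially to productive entry. That doesn't mean exactly 60% of particles take this route. Genistein and amiloride are only at roughly 11–13 μM, well below their usual blocking doses, so a lack of effect from either wouldn't exclude caveolar uptake or macropinocytosis.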